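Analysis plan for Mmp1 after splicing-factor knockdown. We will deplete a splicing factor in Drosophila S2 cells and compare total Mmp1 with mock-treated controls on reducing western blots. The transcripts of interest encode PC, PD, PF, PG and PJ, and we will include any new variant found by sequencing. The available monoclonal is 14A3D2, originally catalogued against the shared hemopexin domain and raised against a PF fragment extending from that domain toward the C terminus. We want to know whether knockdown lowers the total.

The obvious analysis would treat summed 14A3D2 signal as total Mmp1. However, the immunogen extends into an alternatively spliced tail. With tagged proteins overexpressed in S2 cells, the antibody detects PF and PC but misses PJ, so a shift toward PJ could masquerade as a loss.

We will first group identical proteins, counting PD, PF and PG as one. Any new variant will be aligned with the immunogen's full residue range. Complete matches will be expected to react, and partial matches will be classed as uncertain. The epitope probably lies within residues 501–530, but it could straddle the splice boundary, so that stretch is only a provisional guide.

If a conclusion depends on an uncertain variant, we will express it separately with a FLAG tag. One blot will be probed with monoclonal supernatant at 1:100 and rabbit anti-FLAG at 1:2000, in separate fluorescence channels. A tag-only band will indicate a missed isoform, with expression confirmed by a common-domain antibody.

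We will report 14A3D2 signal as isoform-selective, and conclude that total Mmp1 falls only if an antibody raised entirely against shared sequence shows it.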